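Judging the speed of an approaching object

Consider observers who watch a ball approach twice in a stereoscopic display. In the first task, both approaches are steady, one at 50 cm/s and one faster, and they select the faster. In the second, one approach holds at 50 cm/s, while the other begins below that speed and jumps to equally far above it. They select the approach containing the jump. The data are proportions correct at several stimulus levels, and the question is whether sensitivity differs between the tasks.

The answer depends chiefly on how the stimulus level is expressed. A jump from 40 to 60 cm/s spans 20 cm/s, but it ends only 10 above the steady approach. An observer who can just distinguish 60 from 50 can therefore solve it from final speeds alone. That observer's Weber fraction is 10/50 = 0.20, yet dividing the jump by its initial speed gives 20/40 = 0.50. The following procedure avoids this false deficit.

1. Express all speeds in world units or all in retinal units. Call the standard V.
2. Fit each observer's jump data against d = v_end − V, and the steady data against Δ = v_test − V. Take both thresholds at the same accuracy.
3. Plot d/V and Δ/V on one axis. Present 2d separately, labelled as the full step. A deficit confined to that scale does not establish poorer sensitivity.
4. Calculate d/Δ within observers and obtain a confidence interval.
5. Compare it with predictions that assume independent Gaussian noise σ on each speed estimate. Steady discrimination gives d′ = Δ/(√2σ). Using final speeds gives d′ = d/(√2σ), and hence a ratio of 1. Comparing the changes within the approaches gives d′ = 2d/(2σ), and hence 0.71, which still makes the full step 1.41 times Δ. A ratio reliably above 1 points to a cost beyond scoring.
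6. Check the steady task with interleaved equal-speed trials in which one approach lasts longer and travels farther. Apply a binomial test against 50%. Favouring the longer approach suggests a distance cue, and avoiding it suggests a duration cue.

Evidence about observers' actual strategies is modest, and equal thresholds do not prove that they compare endpoints. Varying base speeds widely between intervals removes that option. The factor of two belongs to the symmetric design and vanishes when the jump starts at V.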